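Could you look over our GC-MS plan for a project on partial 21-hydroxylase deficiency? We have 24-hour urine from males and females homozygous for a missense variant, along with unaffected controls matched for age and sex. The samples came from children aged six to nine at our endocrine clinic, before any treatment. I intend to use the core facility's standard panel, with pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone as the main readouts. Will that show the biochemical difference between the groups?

A hasty report based on raw concentrations could mistake concentrated urine for increased steroid production, so use daily excretion and metabolite ratios. Your choice of analytes is right.

That choice would need rethinking for adult mice. Their adrenals lack CYP17A1, and the progesterone that accumulates is heavily hydroxylated, making tetrahydroprogesterone with three extra hydroxyls the urinary target. Your samples come from children, whose adrenals express CYP17A1. They accumulate 17-hydroxyprogesterone and its product 21-deoxycortisol, whose metabolites are exactly what your panel measures. Go ahead as follows.

1. Confirm that each collection was complete, and record its volume and the child's body size.

2. Follow the facility's validated procedure for adding internal standards, extracting, hydrolyzing conjugates and making methyloxime-trimsylilated derivatives for GC-MS. Put a blank and quality controls in each batch, and mix affected and control samples across batches.

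3. Quantify your three markers against authentic standards, confirming each by retention time and qualifier ion ratios.

4. In the same run, measure tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol.

5. Multiply each concentration by the 24-hour volume to obtain daily excretion. Also divide each marker by the sum of the three cortisol metabolites. This ratio expresses precursor relative to product and cancels urine dilution.

6. Compare the results with your matched controls and the laboratory's reference intervals for age and sex. Have the clinic review any result that disagrees with genotype or serum 17-hydroxyprogesterone.

Expect the three markers and their ratios to be raised in the affected children. Cortisol metabolites can remain within range when the block is partial, so normal values for those do not exclude it. You have no need to develop a new marker for these samples.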